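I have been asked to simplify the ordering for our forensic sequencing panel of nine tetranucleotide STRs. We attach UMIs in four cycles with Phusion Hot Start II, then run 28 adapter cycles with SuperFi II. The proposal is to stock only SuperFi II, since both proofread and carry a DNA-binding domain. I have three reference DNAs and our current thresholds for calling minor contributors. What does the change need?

Those shared features don't tell me how often strands slip. I should provisionally expect double the stutter with SuperFi II. Four barcoding cycles can matter more than the whole adapter PCR, even in raw reads, and consensus preserves the relative gap because early errors can take over families.

I'll barcode the references with each enzyme, keeping the adapter enzyme fixed. Per locus, I'll divide reads one repeat short by all assigned reads, before and after consensus (at least three reads per family). The evidence is narrow and lots may vary, so my measurements must set the new thresholds.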